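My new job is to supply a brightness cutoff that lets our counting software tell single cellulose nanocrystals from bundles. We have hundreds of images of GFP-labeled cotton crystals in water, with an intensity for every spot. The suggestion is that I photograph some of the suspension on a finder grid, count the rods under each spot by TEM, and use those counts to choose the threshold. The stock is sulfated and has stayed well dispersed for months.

Before taking any calibration image, I must immobilize the crystals in 1% gelatin. The cutoff depends on pairing each intensity with the right rod count. In plain water, crystals that were separate when photographed can drift together as the grid dries, and I would score singles as bundles. Stability in the bottle does not prevent this, and reference beads cannot track independent movement. Photographing an already dried grid would weaken the very signal I am calibrating. Gelatin preserves both position and fluorescence, and TEM can still see the rods.

My starting suspension will be 0.002 mg/mL. Any unlabeled stock first gets 30 minutes at room temperature with 0.05 mg/mL GFP-fused carbohydrate-binding module. I then add 2% gelatin 1:1 by mass, roughly 50 µL of each, hold the tube at 45 °C for 15 minutes, and cool it to room temperature. A 5 µL drop sits on a Formvar/carbon finder grid for 2 minutes before blotting.

Straight afterward, I take a 10× landmark map and fixed-exposure GFP images with the 40×/0.95 air lens, away from the bars. The grid then dries and goes into the TEM with no further liquid on it. I count rods only where the neighborhood agrees in both views. If fields are crowded I dilute, and if contrast is weak I blot the next grid more thoroughly.

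My controls are gelatin alone for background and an ordinary negatively stained grid for sizes, as gelatin may bias lengths upward.

Then I can plot intensity against rod count and see whether any cutoff separates the groups. Detection efficiency and signal loss in gelatin are not established, so I will tally rods that have no spot and compare intensities in gelatin and water at identical settings before applying a threshold to our archive.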